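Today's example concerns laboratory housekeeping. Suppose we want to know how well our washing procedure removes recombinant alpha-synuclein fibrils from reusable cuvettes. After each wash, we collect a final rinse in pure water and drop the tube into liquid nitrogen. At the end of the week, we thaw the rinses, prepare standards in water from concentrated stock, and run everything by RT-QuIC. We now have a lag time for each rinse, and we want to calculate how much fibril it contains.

You might expect freezing to cost us a little signal. In fact, dilute fibrils in water can come out of a single thaw seeding faster, and five rounds push them further. Trace amounts respond most, and traces are what rinses contain. Read directly, our curve could exaggerate the residue.

So collect new rinses and assay them unfrozen against standards made that day. To judge the old results, take known series through zero, one and five cycles and run them together, with replicates and blanks, three separate times. Do check, because this behaviour is not established for every preparation.

Fit the fresh series to lag = a − b × log10(concentration). The bias is 10^(−Δt/b), where Δt is frozen lag minus fresh lag. Imagine b is three hours and freezing saves three hours. You would report ten times too much.

Would this carry over to cerebrospinal fluid? There, freezing makes no obvious difference, but the fluid itself can speed or slow the reaction. You would spike several donors' negative fluid, compare it with water, and accept approximate numbers between donors.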